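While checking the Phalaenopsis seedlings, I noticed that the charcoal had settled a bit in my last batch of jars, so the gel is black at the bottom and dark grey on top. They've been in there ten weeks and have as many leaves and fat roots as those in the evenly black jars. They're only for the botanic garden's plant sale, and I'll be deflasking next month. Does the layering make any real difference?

No, it makes no practical difference. Ten weeks of matching leaf and root growth shows that the seedlings have what they need, so leave them where they are until you deflask.

Charcoal doesn't dissolve, and it sinks while the medium is still liquid, so that batch was probably just poured hotter or set more slowly. It still adsorbs the phenolics that Phalaenopsis roots release, since those diffuse through the gel, and dark grey means there's plenty left near the top anyway. If you'd like evenly black jars next time, let the medium cool to about 45 to 50°C and swirl between pours. If you autoclave it in the jars, give each a gentle swirl shortly before it sets.

Next month you can treat both lots alike. Stand the jars in a shaded part of the greenhouse for a week, then rinse the gel off in lukewarm water. Black specks clinging to the roots are harmless, and scrubbing would only bruise them. Pot into fine bark or loose, barely damp sphagnum, and keep them at around 25°C, shaded and humid, increasing the ventilation over two to three weeks. Water in the morning so that the crowns dry by night.

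If the sale date allows, give them at least six to eight weeks in pots, as seedlings with fresh root tips cope much better on a buyer's windowsill.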